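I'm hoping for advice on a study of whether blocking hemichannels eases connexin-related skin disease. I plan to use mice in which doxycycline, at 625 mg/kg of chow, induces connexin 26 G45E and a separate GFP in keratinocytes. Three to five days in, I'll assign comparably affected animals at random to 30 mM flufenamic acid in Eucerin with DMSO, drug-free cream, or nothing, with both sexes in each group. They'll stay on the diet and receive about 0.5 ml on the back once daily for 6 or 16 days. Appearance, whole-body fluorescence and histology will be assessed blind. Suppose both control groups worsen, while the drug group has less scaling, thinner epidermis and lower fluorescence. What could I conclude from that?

Let's ask what makes these mice glow. The signal depends on how many keratinocytes contain GFP and how much each makes. GFP doesn't report channel opening, so a thinner epidermis should look dimmer even with the transgene fully on.

Could the drug instead switch off induction? That would improve all three readouts, but it would need a substantial fall in expression despite continuous, high-dose doxycycline. We have no particular reason to expect flufenamic acid to antagonise the transactivator, whereas it is an established connexin channel blocker. Reduced feeding is a more credible route, since we apply about 4 mg daily and some will be licked off. Still, intake would probably need to fall markedly, which chow and body weights would reveal. Lost tissue mass explains the dimming more simply, and we can check per-cell GFP and connexin in the sections.

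What would we see if hemichannel block contributed nothing? The cream's emollient action is covered by the vehicle group, provided it includes the DMSO. However, flufenamic acid also inhibits cyclooxygenase and other channels, so some improvement could remain. That limits the mechanistic claim without undermining the treatment effect.

We could conclude that topical flufenamic acid reduces the skin disease in this model, beyond any effect of the cream, over the period tested. The lower fluorescence most likely reflects less hyperplastic epidermis. The result supports the hemichannel hypothesis, while establishing that mechanism would take a measure such as dye uptake in treated skin, plus a selective blocker or an NSAID comparator that spares connexins.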